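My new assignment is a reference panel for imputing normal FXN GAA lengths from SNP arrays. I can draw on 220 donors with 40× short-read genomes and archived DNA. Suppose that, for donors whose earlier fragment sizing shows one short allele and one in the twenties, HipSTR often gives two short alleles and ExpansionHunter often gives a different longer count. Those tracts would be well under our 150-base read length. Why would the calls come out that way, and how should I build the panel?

A panel built straight from those calls would attach short repeats to haplotypes that really carry longer ones, then pass that mistake to every cohort imputed from it.

The behaviour itself is known at this Alu-embedded repeat. Both callers are affected, and short-read results can disagree with long-read amplicons in around two out of three carriers of longer normal alleles. HipSTR often loses the longer allele completely.

I'm less sure of the reason. Longer alleles are spanned by fewer reads at any repeat, and that is probably involved here. Different boundary definitions or PCR stutter could account for some count differences, but they wouldn't explain an allele going missing.

Repairing only the known conflicts isn't enough, because donors without earlier sizing could be hidden carriers. I need the same measurement on everyone.

1. I'll assign SNP haplotypes from the existing genomes, which remain suitable for that.
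2. I'll amplify the repeat from all 220 donors by long-range PCR and view the product sizes on a gel.
3. I'll purify the amplicons and sequence them by nanopore, keeping one basecalling model from first plate to last. I'll aim for about 3,000 reads through the repeat per donor. That supports a consensus for each allele, though how far below it I could go isn't established.
4. I'll call lengths in TRGT and inspect single reads, above all where a call sits badly with the gel or haplotype.
5. I'll send a subset for calibrated capillary sizing with matching repeat boundaries. A consistent nanopore error would survive any depth, and other people will use this panel as a benchmark.

I'll request the DNA and sequencing budget now, build the panel from amplicon lengths, and hold its release until the independent sizing is checked.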